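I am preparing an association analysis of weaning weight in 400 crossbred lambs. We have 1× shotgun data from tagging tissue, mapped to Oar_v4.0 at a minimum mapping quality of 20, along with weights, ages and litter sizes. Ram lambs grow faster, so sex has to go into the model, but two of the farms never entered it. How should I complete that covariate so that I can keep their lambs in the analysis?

Relative X coverage on Oar_v4.0 clusters below theory, around 0.74 in females and 0.42 in males. Human thresholds would leave most of those farms' ewe lambs unsexed and excluded from your model.

Calculate each lamb's 26 length-normalized X-to-autosome read ratios, then their mean and its interval, mean ± 1.96 × SD/√26. Plot the means and position your cutoffs between the two clusters. As a first choice, code intervals entirely above 0.65 as female, those entirely below 0.50 as male, and others as missing. These values are not independently validated, so check them against the other farms' records.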